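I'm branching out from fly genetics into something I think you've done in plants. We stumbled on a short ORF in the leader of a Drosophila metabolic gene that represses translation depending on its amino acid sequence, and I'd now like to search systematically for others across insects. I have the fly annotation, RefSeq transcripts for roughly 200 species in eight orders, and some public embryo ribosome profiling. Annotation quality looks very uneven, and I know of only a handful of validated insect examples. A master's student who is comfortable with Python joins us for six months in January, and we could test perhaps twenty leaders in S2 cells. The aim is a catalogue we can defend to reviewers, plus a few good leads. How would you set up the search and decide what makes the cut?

I'd anchor the search on Drosophila, compare leaders of orthologous genes, and build a tiered catalogue. The plant pipelines BAIUCAS and ESUCA are useful models, and check existing fly catalogues of conserved uORFs first.

- In month one, extract AUG uORFs of about 10 to 100 codons from all fly isoforms. Set aside those overlapping an annotated CDS, but keep any that are separate in one isoform and fused in another for month three. Assign orthologues from the main proteins with OrthoDB or OrthoFinder. Count missing or truncated leaders as unknown, so poor annotation doesn't look like loss.
- In month two, search orthologous leaders with permissive TBLASTN, then extend families with HMMER profiles. Require a complete ORF in each species. Run shuffled or matched noncoding sequences through the same steps to choose cutoffs and estimate false positives.
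- In month three, remove artefacts, especially pieces of the main protein that look separate through mis-splicing or sequence errors. Real plant regulators can have fused splice variants even across distant lineages, so filter on the fraction fused among homologous transcripts matching both ORFs, requiring at least ten. Setting aside 0.3 or more is a rough plant rule that may not transfer, so score your validated insect examples first and choose a cutoff that keeps them. With so few, it will be tentative. Search survivors against insect proteins and check junction reads. Label dicistronic transcripts separately, as flies have a fair number.
- In month four, test for peptide selection with dN/dS or PhyloCSF, thinning close relatives so drosophilids don't dominate. That leaves two months for manual review, assays and writing.

For the top tier, I'd start with presence in at least two orders, dN/dS below 0.5 at a 5% false discovery rate, and transcript support for a separate ORF. Put convincing families confined to Diptera in a second tier, and those too short or invariant to test in a provisional one. Those with widespread minority fusions are also provisional, since pieces of the main protein pass dN/dS too, but keep them eligible for assays. Periodic footprints strengthen a case, but their absence in embryos shouldn't exclude it. Fix these rules early, and use your uORF and the published examples as recovery checks.

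For the twenty leaders, favour conserved C-termini and stop positions, and isoforms expressed in S2 cells. Compare wild type with a compensated frameshift in a dual luciferase assay, then add start codon and synonymous mutants for hits. Get this running with your own uORF before January, and remember that a negative may simply need its metabolite.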